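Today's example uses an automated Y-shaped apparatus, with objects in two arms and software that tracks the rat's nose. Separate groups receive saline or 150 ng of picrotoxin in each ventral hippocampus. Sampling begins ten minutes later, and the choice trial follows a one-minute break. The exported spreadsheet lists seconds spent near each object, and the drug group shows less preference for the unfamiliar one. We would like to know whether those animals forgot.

These numbers arise whenever a tracked nose enters a zone, whether its owner is sniffing, shaking or running past. That matters because this supposedly subconvulsive dose can provoke seizure signs in most rats, with no aversive stress at all. Signs begin within 5–30 minutes, just when we are recording. The drug can also cut sampling, so the rat may barely have learned the object. Your spreadsheet would make either problem look like forgetting.

So open the footage. Mark wet dog shakes, facial twitches, wild running, clonic movements and postural loss. Apply preset exclusions for convulsions or under 5 seconds of exploration in either phase, then see whether milder signs accompany weaker preference. Compare the groups' sampling times as well. If either confound appears, claim only impaired novelty preference and pilot lower doses, remembering that 100 ng can do the same.

Nor does the brief break bypass the hippocampus, since dorsal inactivation can impair recognition at one minute. Run a muscimol comparison. Results differ between laboratories, so verify both points in your apparatus.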